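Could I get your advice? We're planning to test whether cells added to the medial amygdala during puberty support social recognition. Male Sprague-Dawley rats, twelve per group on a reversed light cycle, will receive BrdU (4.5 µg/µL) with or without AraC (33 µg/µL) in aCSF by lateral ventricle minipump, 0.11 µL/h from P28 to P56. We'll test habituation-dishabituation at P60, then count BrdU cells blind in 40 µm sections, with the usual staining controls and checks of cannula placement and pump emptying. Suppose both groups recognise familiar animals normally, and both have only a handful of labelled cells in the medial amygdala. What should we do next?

The group to look at first is the one given BrdU alone. Four weeks of continuous labelling through puberty ought to mark a fair number of medial amygdala cells, since glial progenitors keep dividing there even if new neurons are scarce. With only a handful in the controls, you would have no evidence that AraC removed anything, so normal recognition would say little about whether new cells matter.

Could the staining have failed? Your controls should catch that, provided the positive tissue goes through the same fixation and DNA denaturation. Could the solution have failed in the pump? Both compounds should dissolve at these concentrations, and although some deterioration over a month is possible, cells labelled in the early weeks should still be visible. An insensitive behavioural test might hide a deficit, but it could not explain the low counts.

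What remains is exposure. You are supplying about 12 µg of BrdU a day, whereas a systemic injection supplies milligrams. That can suffice beside the ventricle, but cerebrospinal fluid turns over quickly, and nucleosides entering tissue are taken up, metabolised and cleared into blood. The medial amygdala lies far ventral to your cannula. A correctly placed tip and an emptied pump do not show that anything arrived there, and because AraC shares the route, both the label and the treatment may have fallen short together.

I would therefore treat the result as inconclusive and validate delivery before running more behaviour. Give a small cohort the same two infusions, inject EdU systemically midway through, and collect the brains shortly afterwards. Compare both labels in the medial amygdala and the subventricular zone. Plentiful amygdala EdU with little BrdU in controls would point to poor reach, and EdU persisting under AraC would show that division was never blocked. Scarcity of both would suggest that proliferation really is low. I think inadequate exposure is the likeliest explanation, and I am confident your hypothesis would remain untested.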